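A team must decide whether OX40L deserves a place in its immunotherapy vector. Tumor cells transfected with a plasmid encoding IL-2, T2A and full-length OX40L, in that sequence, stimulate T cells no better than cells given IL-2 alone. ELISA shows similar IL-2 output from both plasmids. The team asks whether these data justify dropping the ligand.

Any added stimulation depends on ligand at the surface. ELISA reports only the upstream cytokine, and a type II ligand following a secreted protein and 2A can be almost absent from the membrane despite normal secretion. An unhelpful ligand and an undisplayed ligand therefore predict the same data. Rebuild as OX40L, T2A, IL-2, accepting the remnant on OX40L. This effect is known from a different pair, so compare both orders with separate plasmids by staining intact cells. Judge the ligand only once it is displayed.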